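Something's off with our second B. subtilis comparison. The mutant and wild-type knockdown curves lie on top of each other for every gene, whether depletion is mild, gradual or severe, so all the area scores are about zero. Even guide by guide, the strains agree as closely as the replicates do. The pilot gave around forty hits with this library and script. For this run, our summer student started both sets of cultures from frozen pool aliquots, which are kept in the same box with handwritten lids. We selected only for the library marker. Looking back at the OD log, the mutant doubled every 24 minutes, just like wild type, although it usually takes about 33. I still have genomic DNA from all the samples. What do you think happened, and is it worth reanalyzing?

Both sets were almost certainly started from the wild-type pool. That explains the 24-minute doubling and replicate-level agreement, and library selection wouldn't catch it.

1. PCR across the mutant locus in all the genomic DNA samples, with known strains as controls. Sequence the product if it's a point mutation.
2. If the "mutant" is wild type, reanalysis can't recover the comparison, but you have extra wild-type replicates. Both alleles early on would mean contamination followed by takeover, which also needs a rerun.
3. If it really is mutant, suspect a suppressor and rebuild the pool in a verified, slow-growing isolate.

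Repeat from genotyped aliquots, with printed labels and separate boxes. Plate on the mutant's antibiotic, if it has one, and check doubling times before sequencing.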